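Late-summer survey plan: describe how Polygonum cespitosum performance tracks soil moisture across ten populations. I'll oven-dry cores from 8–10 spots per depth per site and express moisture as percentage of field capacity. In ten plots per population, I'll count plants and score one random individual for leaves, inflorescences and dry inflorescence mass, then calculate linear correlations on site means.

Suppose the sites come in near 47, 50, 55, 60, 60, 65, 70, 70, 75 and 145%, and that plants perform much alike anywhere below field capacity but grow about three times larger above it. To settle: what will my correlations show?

A plant at any of the nine sites between 47 and 75% experiences moisture differences that, by assumption, barely affect its growth. Only plants at the 145% site experience the condition that triples their size. Their growth integrates a season while the cores capture a day, but a gap that large probably reflects persistently poor drainage.

The serious risk is that one site determines the fit. Mean moisture is 69.7%, and the wet site supplies about 81% of the total squared deviation. Setting performance to one at nine sites and three at the tenth gives r of about 0.95. Ordinary scatter would lower that somewhat, but removing the wet site would leave an expected correlation near zero.

The correlations will therefore be strongly positive and probably significant, roughly 0.8–0.95 for leaves, inflorescences and inflorescence mass if each follows plant size. Plant counts need not follow. The fitted lines will misleadingly suggest steady improvement with moisture, when the response is flat with a jump represented by one population. Plot the site means and report results with and without that site. Locating the threshold, and separating wetness from that site's light, nutrients or genotypes, requires more sites between 75 and 145%, including several above field capacity.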